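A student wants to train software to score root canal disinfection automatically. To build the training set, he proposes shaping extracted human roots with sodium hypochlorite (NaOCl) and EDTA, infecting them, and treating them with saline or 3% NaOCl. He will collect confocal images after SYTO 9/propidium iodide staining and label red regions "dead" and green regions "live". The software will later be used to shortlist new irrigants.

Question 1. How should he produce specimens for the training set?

He should prepare the roots without NaOCl, using saline between files, sonically activated 17% EDTA for the smear layer, and a final rinse of ultrapure water. This dentin still supports colonization. With his original preparation, human root dentin fluoresces red after staining even when never inoculated, and more intensely with frequent NaOCl use. His labels would teach the software that dentin is dead bacteria, and weak irrigants could reach the shortlist as a result.

Question 2. Once the preparation is changed, what else must he image before assigning labels?

He needs uninfected roots that have received each treatment. NaOCl given only as the treatment also produces background in EDTA-prepared roots, although this is known from unquantified observation of infected specimens.

He should image the uninfected saline and NaOCl roots before staining, stain them, and image them again, always at the settings used for the training images. He should expect additional red in the stained NaOCl roots. An excess already present before staining suggests autofluorescence, whereas one that appears only afterward suggests dye binding. In both cases it must stay out of the "dead" class.

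Question 3. How should he turn the images into labels and killing scores?

No standard criteria separate dentin background from bacterial signal. The first thing to try is to use the matching uninfected images to estimate the background and exclude it from the infected images. He can then label the remaining signal and calculate bacterial red/(bacterial red + green).

Good agreement between the software and his labels would not show that the scores are right, because both could contain the same error. He should therefore train only on regions where bacteria can be told from dentin, leave inseparable regions unlabeled, and use culture to confirm killing for the treatment groups those regions came from.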